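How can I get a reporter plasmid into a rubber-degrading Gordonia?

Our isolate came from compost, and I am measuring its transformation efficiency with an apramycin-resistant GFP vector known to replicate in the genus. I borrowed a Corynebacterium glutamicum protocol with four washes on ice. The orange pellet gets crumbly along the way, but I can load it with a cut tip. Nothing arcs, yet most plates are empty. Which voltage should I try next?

Leave the voltage for now and try washing at room temperature. Crumbs mean that your cells are aggregating, which chilling can promote in some soil actinomycetes, however well a relative tolerates it. Buried cells probably meet little DNA and an uneven field, and extra voltage is unlikely to fix that.

This Nocardia cholesterolicum recipe is a starting point:

1. Add 1 mL of overnight culture to 100 mL of brain heart infusion (BHI) with 1% glycine and 0.25% Tween 80. Grow at 30 °C and 200 rpm to an OD600 near 1.2.
2. Skip the ice bath and spin at 2,400 × g for 10 minutes at 15 °C.
3. Using the same speed and time, wash three times with deionized water and once with 10% glycerol, **all at room temperature**. About 50 mL each is reasonable. Look for crumbs every time.
4. Take the pellet up in 0.75 mL of 10% glycerol. Only now put it on ice, and use it straight away.
5. Pulse 40 µL with 5–6 µg of plasmid in a 1 mm cuvette at 1.25 kV, 25 µF and 100 Ω.
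6. Add 400 µL of BHI, allow two hours at 30 °C, and plate on 50 µg/mL apramycin for three to five days.
7. Check that cells pulsed without DNA give nothing. Verify colonies by PCR, repeating negatives because colony PCR can miss the plasmid.

Support for warmer washes comes from a single strain, and clumping is not a proven cause, so check your Gordonia directly. Wash half a culture cold and half at room temperature, equalize the densities, and ice both for the same time before pulsing. Compare them by microscopy and by colonies ÷ (µg DNA × fraction plated), then repeat with fresh cultures. Expect modest numbers, and adopt whichever treatment keeps your isolate dispersed and transformable.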